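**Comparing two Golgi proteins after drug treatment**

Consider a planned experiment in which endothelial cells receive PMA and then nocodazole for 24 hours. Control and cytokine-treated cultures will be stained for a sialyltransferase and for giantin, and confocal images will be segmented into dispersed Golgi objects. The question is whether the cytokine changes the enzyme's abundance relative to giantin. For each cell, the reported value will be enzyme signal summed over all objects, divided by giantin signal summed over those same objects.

Before analyzing dispersed Golgi, ask whether the answer depends on the number of stacks. In cultured endothelial cells, nocodazole can leave some mini-stacks in pairs. Taking each object as one stack then gives too few stacks and too much protein in each. Laboratories have obtained different results on this, so a project that needs per-stack amounts must check for pairs in its own cultures.

Here, both signals are summed over the same objects, and no count enters the result. Two neighboring stacks contribute the same enzyme and the same giantin to the sums whether they are outlined together or apart. The ordinary analysis is therefore correct, and it runs as follows.

1. Stain control and treated cultures in parallel. Image them with identical settings and no saturated pixels, so that intensities are comparable.
2. Use singly stained samples to check for bleed-through, and confirm that the channels are aligned.
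3. Subtract background from each channel, since an offset in either would distort the ratio.
4. Outline each cell and make one Golgi mask for it, following the same rule in both conditions.
5. Apply that mask to both channels. Add up the enzyme intensity to get E and the giantin intensity to get G.
6. Calculate R = E/G for each cell. Inspect E and G as well, because a change in either can move R.
7. Average R within each independent culture, and compare conditions with cultures as the replicates.

Dividing both sums by a stack count would change nothing, since the count would cancel. There is thus no need to sort objects by length or to resolve them by electron microscopy for this question. Report R as the Golgi enzyme-to-giantin signal ratio, and compare it between conditions without correction.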